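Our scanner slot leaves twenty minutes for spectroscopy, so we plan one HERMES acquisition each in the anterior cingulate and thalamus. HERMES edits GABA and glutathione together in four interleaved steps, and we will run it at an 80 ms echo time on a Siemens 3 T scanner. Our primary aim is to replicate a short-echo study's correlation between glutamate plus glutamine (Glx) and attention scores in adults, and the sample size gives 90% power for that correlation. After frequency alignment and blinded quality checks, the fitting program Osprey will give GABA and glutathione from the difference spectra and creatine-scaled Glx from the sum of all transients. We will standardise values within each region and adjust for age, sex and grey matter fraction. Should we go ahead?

Twenty minutes gives each region about eight minutes of acquisition after shimming, or 240 transients at a two-second repetition time. Is that enough signal? Glx is around 10 to 15 mM, several times the concentration of GABA, and the sum uses every transient, so thermal noise should be tolerable even in the thalamus. Could tissue composition create a spurious correlation? Grey matter contains substantially more glutamate than white, but the planned adjustment largely handles that.

Does the sum measure the same thing as a short-echo spectrum, though? With a glutamate T2 near 180 ms, about 64% of the signal survives at 80 ms, against 85% at 30 ms. A uniform loss disappears on standardising, and a 10% difference in T2 between people shifts the signal by only about 4%. Coupling worries me more. Couplings near 7 Hz substantially reshape the glutamate and glutamine multiplets by 80 ms, and the GABA editing pulse at 1.9 ppm also hits their protons near 2.1 ppm in half the transients. The fitted Glx therefore becomes a differently weighted mixture, sensitive to frequency drift and overlapping signals. Alignment afterwards cannot undo an editing pulse that landed off target.

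How much would that cost? If true variation between adults is around 8% and these effects add a similar amount of person-specific error, agreement with short-echo Glx falls to about 0.7. Ninety percent power corresponds to an expected test statistic of 3.24, which would shrink to 2.3, leaving roughly 60% power. Standardising cannot restore people's rank order, so a null result would be hard to interpret.

I would change the acquisition before starting. I am fairly confident that HERMES Glx risks weakening the replication, although labs report mixed results on its agreement with short-echo Glx and the size of the loss is uncertain. Add a short-echo scan of about 64 transients in each voxel, roughly two minutes apiece, and make that the primary Glx measure. Shorten HERMES to fit, or drop it in one region, since GABA and glutathione are secondary.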